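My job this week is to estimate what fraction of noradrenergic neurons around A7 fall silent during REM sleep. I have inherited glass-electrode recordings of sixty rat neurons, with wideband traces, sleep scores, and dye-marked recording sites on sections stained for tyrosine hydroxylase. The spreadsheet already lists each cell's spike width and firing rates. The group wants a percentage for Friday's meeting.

The percentage depends on which cells enter my denominator. Sorting by the width column would admit ordinary neurons whose spikes are uniformly slow, while demanding a notch could lose most of the cells I want. I need a trough that is late for its first phase.

I will filter everything at 0.3–3 kHz, average each cell's spikes, and turn the main peak upward. From one consistent onset, I will measure D2 to the baseline crossing after the peak and D3 to the following trough. Taking D3/D2 cancels uniform stretching. Ordinary cells should sit near 1.5, with candidates above about 1.7.

That boundary has not been independently validated, so I will place mine in the histogram's gap with the sleep data hidden. If no gap appears, I cannot force a split. Candidates count as putatively noradrenergic only if their sites lie among stained neurons.

REM silence must stay out of the selection, since it is my outcome. Finally, I will recalculate the percentage with borderline cells reassigned and report both figures.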